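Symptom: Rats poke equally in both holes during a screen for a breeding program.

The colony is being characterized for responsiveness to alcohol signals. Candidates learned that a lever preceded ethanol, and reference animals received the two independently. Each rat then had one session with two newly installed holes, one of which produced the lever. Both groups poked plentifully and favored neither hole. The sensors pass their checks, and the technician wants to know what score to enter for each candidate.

Likely problem: The screen may have ended too soon. An ethanol cue's reinforcing effect can be absent at first, appear in only some subsequent sessions, and be limited to sign-trackers, the animals that engaged the lever in training.

Action: Hold the scores and extend the screen to about four daily sessions, with no ethanol delivered. For each day, subtract inactive from active pokes, then subtract the reference group's mean difference from the candidates' mean. Analyze group, hole and session together. Specify comparisons before continuing, including sign-trackers against the remaining candidates, and correct for multiple tests. Plot both holes throughout, since a preference may fade before the last day.

Unreliable shortcut: Briefly habituating the next litter to the holes will not ensure that one session suffices. Masking by exploration has not been demonstrated, and the rats may simply learn the response gradually.

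Limits: Findings vary by laboratory. Late emergence comes from a single laboratory using ethanol, whereas others commonly detect food cue effects in one session without describing habituation. Establish the timing in your colony before fixing a scoring day.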